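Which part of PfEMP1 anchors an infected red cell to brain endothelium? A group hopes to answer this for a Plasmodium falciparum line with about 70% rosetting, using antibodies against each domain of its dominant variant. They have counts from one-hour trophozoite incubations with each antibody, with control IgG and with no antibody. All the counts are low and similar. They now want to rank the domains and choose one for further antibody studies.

The usual calculation is inhibition = 1 − (antibody count ÷ control count), but it measures only noise when the control is near background. Ranking requires real binding first.

Binding requires contact, which rosettes probably prevent. Removing uninfected partners merely lets mature infected cells aggregate. It follows that contact should come before PfEMP1 appears, so add unpurified rings in heparin-free medium and grow them overnight on the endothelium into pigmented trophozoites. Since the resulting bonds are weak, clear unattached cells by suspending the slide face down in warm, bicarbonate-free RPMI for 30 minutes.

Antibodies present all night may distinguish domains poorly. Therefore also establish adhesion first, add each antibody or control IgG for up to an hour, and then invert, fix and count. With background subtracted from both densities, reversal = 1 − (antibody density ÷ control IgG density). Strong reversal implicates the targeted domain.

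The evidence is narrow and laboratories disagree. Before ranking anything, confirm that a ring start lifts binding above a nonbinding control and that the attached cells stain for the intended variant.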